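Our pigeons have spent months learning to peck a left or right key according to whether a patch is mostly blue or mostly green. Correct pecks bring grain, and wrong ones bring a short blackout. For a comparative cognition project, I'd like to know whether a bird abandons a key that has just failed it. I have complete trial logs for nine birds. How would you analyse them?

First establish when each bird was attending to colour. Bouts of pecking one key regardless produce many of a skilled bird's errors, so pooling can turn post-error switching into apparent repetition.

Fit a hidden Markov model whose states each predict choice logistically from colour and bias. Use multiple starts, and choose among one to four states on held-out sessions. Count trials as engaged when their posterior exceeds 0.8 for an accurate, strongly colour-dependent state.

For your primary result, logistically regress engaged choices on colour, session bias and seven lags each of rewarded and unrewarded choices (right +1, left −1, otherwise zero), taken from the unbroken sequence. Negative error weights mean switching. Show pooled and disengaged fits alongside it.

Positive error weights that stay level across lags, and repetition rising with successive errors, signal contamination. Both should fade in engaged trials.

The reversal has limited support and may not hold in pigeons. Sorting can also manufacture switching, so compare your weights with those from identically analysed simulated birds that change state but ignore history.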